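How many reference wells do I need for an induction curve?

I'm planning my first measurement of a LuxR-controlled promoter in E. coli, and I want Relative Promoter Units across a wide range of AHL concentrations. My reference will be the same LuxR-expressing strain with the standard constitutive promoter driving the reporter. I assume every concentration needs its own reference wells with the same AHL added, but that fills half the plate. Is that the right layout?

You need just one set of replicate reference wells, given solvent without AHL. Adding inducer to them can make your answer much worse.

Despite being called constitutive, the standard promoter, J23101, is repressed when LuxR and AHL are both present. Expect roughly a quarter of normal output at 20 μM, with a milder loss at the usual 10 nM to 1 μM. Because the effect is promoter-specific, it survives division, bending your curve and inflating a 20 μM point four- to fivefold. Those figures apply to TOP10 in supplemented M9 with strong LuxR expression and a low-copy red reporter. Other setups need checking before you trust a dosed reference, but you can adopt an undosed one straight away.

Use the same backbone, reporter, ribosome binding site and promoter-reporter junction in both constructs. With background removed from fluorescence F and optical density OD, find the mean of S = (dF/dt)/OD during exponential growth. Then take RPU = S(test)/S(solvent reference), reusing that denominator at every concentration, and note in your methods that the reference had LuxR and no AHL.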